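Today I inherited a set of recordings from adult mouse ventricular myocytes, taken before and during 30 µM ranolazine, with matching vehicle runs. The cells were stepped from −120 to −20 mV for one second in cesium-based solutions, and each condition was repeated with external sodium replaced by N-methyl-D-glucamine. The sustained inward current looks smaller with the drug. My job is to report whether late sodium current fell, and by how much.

These are voltage-clamp recordings with sodium current isolated by subtraction. Ranolazine misleads when mouse APD90 is the readout: at 30 µM it lengthens the action potential despite blocking late current, presumably by affecting other currents. Here voltage is imposed and cesium suppresses potassium currents, so I can read the reduction at face value.

I will subtract the sodium-free traces, integrate from 350 to 800 ms and divide by capacitance. Then I will compare each cell with its own baseline and report any fall beyond vehicle as late current inhibition.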